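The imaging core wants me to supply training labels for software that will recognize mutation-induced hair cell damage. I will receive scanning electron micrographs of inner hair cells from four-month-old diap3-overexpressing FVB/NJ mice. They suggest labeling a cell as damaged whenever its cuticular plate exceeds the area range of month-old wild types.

Those labels could teach the software to recognize age. In one FVB/NJ colony, wild-type plates are themselves enlarged and knobbed by four months, for unsettled reasons, and two-dimensional area cannot separate that from diap3 swelling.

I need at least three four-month wild-type cochleas, matched for colony, processing, position and angle. I will try the cutoff blind on young and older wild types, labeling plates and bundles separately. If it catches many older control plates, no cell gets a damage label on size alone.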